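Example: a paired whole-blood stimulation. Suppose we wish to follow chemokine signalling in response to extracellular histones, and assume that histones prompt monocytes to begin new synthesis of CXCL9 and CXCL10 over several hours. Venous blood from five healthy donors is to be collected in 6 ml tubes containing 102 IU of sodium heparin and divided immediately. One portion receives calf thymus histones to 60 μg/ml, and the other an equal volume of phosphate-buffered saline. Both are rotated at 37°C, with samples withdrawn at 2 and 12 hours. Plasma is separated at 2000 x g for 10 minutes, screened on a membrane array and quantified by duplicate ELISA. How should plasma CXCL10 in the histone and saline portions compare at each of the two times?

The obvious expectation is a delayed rise. Monocytes must transcribe the gene, make the protein and secrete enough of it to raise the plasma concentration. At 2 hours that process will barely have begun, whereas by 12 hours CXCL10 will have had several hours to accumulate.

Cell injury could undo this reading. Histones are strongly cationic and can disrupt membranes at tens of micrograms per millilitre, particularly in protein-poor medium. To change the result, they would have to either spill a substantial store of ready-made CXCL10, causing an early rise, or kill enough monocytes to prevent the late one.

Neither is likely here. Resting blood cells from healthy donors hold little CXCL10, so rupturing them would release little, and a large increase requires living cells to make it. Whole blood also cushions histone toxicity, since albumin and other plasma proteins bind histones and the dose is spread over billions of cells per millilitre. In addition, the tubes supply 17 IU/ml of heparin, roughly 100 μg/ml, which is more than the mass of histone added. Heparin binds histones and strongly reduces their membrane toxicity. That binding may also temper the stimulus, so we should not predict a particular fold increase, but given the assumed induction, the direction and timing remain the same. Any background stress from collection and rotation is shared by each donor's two portions.

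The straightforward expectation therefore holds. At 2 hours, CXCL10 should be similar in the histone and saline portions, both near the donor's baseline. At 12 hours, it should be clearly higher with histones, giving a stronger array spot and a higher ELISA value. Donors will differ in the size of the rise, so each should be compared with their own saline portion, and the increase is best read as new synthesis by responding monocytes.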